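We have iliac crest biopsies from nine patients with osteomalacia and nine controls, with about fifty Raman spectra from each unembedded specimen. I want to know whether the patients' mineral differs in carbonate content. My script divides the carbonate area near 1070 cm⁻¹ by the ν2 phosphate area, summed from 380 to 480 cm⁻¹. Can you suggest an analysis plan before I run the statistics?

Change the denominator first. Your window takes in a matrix band centred near 393 cm⁻¹. It makes up a larger share of the area in undermineralised tissue, so your patients could show lower ratios even with identical mineral. Shrinking the window leaves some organic signal behind, and moving the baseline onto that band sacrifices phosphate.

Have the script crop the fluorescence-corrected data to 375–500 cm⁻¹, after subtracting any slope defined by 370–378 and 495–505 cm⁻¹. Fit the grand mean using five Gaussians with heights of zero or more. Bound the matrix centre at 388–397 cm⁻¹, and begin the others near 420, 430, 450 and 460 cm⁻¹, with width limits that keep them off the matrix band. Refit each spectrum with shapes and positions tightly constrained to that solution. Your new denominator is the combined area of those four phosphate peaks only, each being 1.0645 × height × full width at half maximum.

Before testing the groups, inspect the 380–410 cm⁻¹ residuals in both for leftover structure. Compare ν1 phosphate widths too, since poorer crystallinity increases relative ν2 area.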